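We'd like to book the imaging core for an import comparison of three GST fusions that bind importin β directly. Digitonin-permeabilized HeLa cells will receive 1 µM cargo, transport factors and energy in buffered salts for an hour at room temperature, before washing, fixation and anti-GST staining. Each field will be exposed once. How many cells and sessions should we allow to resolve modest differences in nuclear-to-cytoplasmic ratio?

Photobleaching is the usual concern with intensity measurements, but single exposures make it minor. Your booking depends more on the insoluble material that your protein meets on its way to its target. Any extensive surface offers weak contacts that can add up to rival specific binding. Chemists meet this with beads carrying lead-recognizing DNA: in dilute buffer, the beads hold several metals whatever the sequence, until the medium is changed.

Your surface is the cytoplasmic remnant. Cargo that stays there through the washes lowers the ratio, so a stickier fusion could rank as a poorer import substrate however many cells you count.

Please book a pilot first, with 0.01% Triton X-100 in the transport mix. This trace can suppress sticking slightly better than 1% BSA while nuclei still accumulate cargo and exclude antibodies. The evidence is narrow, so compare both additives with your present mix. After the full hour, stain for the nuclear protein PARP without further permeabilization. Nuclei should be blank at 0.01% Triton and bright in a 0.25% control. Test a cargo-sized dextran too. Then take the cleanest mix that leaves nuclei sealed into three independent sessions, starting with at least 30 cells per condition in each.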